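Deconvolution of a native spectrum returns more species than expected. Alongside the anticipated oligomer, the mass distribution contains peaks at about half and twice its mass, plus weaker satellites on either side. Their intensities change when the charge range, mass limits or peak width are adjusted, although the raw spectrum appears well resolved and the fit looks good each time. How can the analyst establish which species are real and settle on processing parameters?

The half-mass and double-mass peaks are probably harmonics, and the satellites are probably charge assignments that are off by one. A good fit cannot exclude either, so each species needs its own evidence in the raw spectrum.

1. For the double mass, look midway between the oligomer's peaks. A real species has odd charge states there.
2. The half mass overlaps only the oligomer's even charge states. Look for alternating intensities, a separate envelope or diagnostic isotope spacing.
3. Misassigned satellites lie about one m/z value away in mass, so roughly 5 kDa for ions at m/z 5,000. Real adducts or proteoforms recur at a consistent mass offset across charge states.

To choose parameters, assign the main series by hand, crop to the signal and set the peak width from an isolated raw peak. Start with mass and charge limits covering all candidates, and use minimal background subtraction. In UniDec, keep charge-state smoothing on and raise beta gradually to suppress artefacts. Only then narrow the charge range to a few charges beyond the verified envelopes, since tight limits can hide real species.

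Report species that have at least three consecutive charge states and survive modest parameter changes. If overlap leaves doubt, use ion mobility, MS/MS or mass photometry. A real double-mass series that fades on dilution may be a weak or electrospray-induced dimer.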